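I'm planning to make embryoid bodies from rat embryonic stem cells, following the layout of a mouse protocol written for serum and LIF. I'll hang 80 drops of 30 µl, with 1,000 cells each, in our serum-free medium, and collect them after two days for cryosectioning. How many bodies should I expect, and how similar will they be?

Any figure I gave you would be borrowed from cells assembling under different conditions. Copying volumes and cell numbers fixes how much material goes in, but doesn't ensure that it gathers in one piece. If it gathers in several, a forecast based on containers is too low in number and too high in size.

The tempting forecast here is 80 matching bodies of 1,000 starting cells. Should that fail, you might read differences between sections as differences in developmental potential when the bodies simply began at different sizes.

There is a specific reason for doubt. Mouse ES cells form one aggregate per drop in serum with LIF, yet at 800–1,000 cells in serum-free N2B27 they typically form several unequal ones. The evidence is limited and the cause unknown, so for rat cells in your medium this is only a suspicion.

Settle it by hanging about ten drops and photographing them intact at 48 hours. Count and measure every aggregate, including the small ones. Your expected yield is 80 times the mean count per drop times the fraction recovered. If the drops give a mixture and you need matched bodies, try non-adherent, round-bottomed wells, where mouse cells do coalesce in N2B27, and check that yours form one per well.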